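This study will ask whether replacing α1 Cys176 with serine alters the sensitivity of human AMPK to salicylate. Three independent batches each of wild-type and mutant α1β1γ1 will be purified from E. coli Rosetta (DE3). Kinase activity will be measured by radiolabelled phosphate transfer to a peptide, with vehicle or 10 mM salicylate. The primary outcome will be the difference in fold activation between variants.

The primary comparison will use phosphorylation-matched proteins. Bacterial C176S lacks detectable β1-pSer108, against roughly 60% in wild-type, although these levels derive from separate preparations and the cause is unresolved. Since pSer108 stabilises the drug pocket, untreated mutant should respond poorly despite being functional. We will establish its activity using A-769662 plus AMP. Matching will first be attempted with CaMKK2 and MgATP until pThr172 and pSer108 plateau in both, with occupancy confirmed by mass spectrometry. Only differences remaining after matching will be interpreted as altered salicylate sensitivity.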